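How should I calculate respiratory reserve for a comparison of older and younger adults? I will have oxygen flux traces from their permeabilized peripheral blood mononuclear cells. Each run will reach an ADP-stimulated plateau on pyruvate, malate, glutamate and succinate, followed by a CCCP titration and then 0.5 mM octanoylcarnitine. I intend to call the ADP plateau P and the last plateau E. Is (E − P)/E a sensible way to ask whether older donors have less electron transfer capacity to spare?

Each plateau in these traces reflects everything injected up to that moment. Your P comes from mitochondria making ATP on four substrates, and CCCP then removes the limit set by phosphorylation. Your last plateau also reflects octanoylcarnitine, which may reduce flux when given to these cells after uncoupling.

The formula is fine, but that choice of E could distort it. Because reserve rests on a difference, a modest underestimate of E can erase much of it when P is close to E, or even make it negative. Nobody has established how large or frequent the drop is, so you cannot count on it cancelling between age groups.

Remove the late octanoylcarnitine for all donors. If you want fatty acid oxidation too, run a parallel chamber without CCCP, adding 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c, and subtract the malate plateau from the final one.

For reserve, take E at the top of the CCCP titration, on the same four substrates as P. Calculate (E − P)/E for each donor and compare those values between the groups.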